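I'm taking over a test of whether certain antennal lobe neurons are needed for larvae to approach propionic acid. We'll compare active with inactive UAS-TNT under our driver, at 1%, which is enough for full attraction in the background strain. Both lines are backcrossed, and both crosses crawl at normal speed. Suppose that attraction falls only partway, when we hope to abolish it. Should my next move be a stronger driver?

The standard fear with TNT is a motor defect, which normal crawling lets me put aside. Less comfortable is that I'd be treating a partial effect as partial success without knowing what the effector line does alone. An animal can be changed just by carrying a tool, and a disabled copy in another line need not change it in the same way.

In my case, the entire drop might belong to the active stock. A stronger driver would inherit it, and I'd read two similar results as confirmation that these neurons carry part of the response. Good locomotion says nothing about a sensory deficit.

In this very assay, the active strain seems capable of reducing attraction without GAL4, at a dose that gives the background strain its maximum. The explanation is open. If it's the insertion, backcrossing has kept it, and if it's leaked active protein, inactive TNT can't imitate it. Either way, my one control is too few.

The new driver can wait while I cross each TNT line to background. I'll test those two and the driver with inactive TNT over several concentrations, with 5% as a first guess, and choose the lowest where all three approach strongly and alike. That choice gets made before I look at silenced larvae. Then I'll run all four together, about 20 plates of 50 each, and fit a two-way ANOVA on driver presence and TNT form. If active TNT alone is as poor as the silenced group, I have shown no role for the neurons. I'll claim one only if post-hoc tests put the silenced group below both active alone and driver with inactive.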